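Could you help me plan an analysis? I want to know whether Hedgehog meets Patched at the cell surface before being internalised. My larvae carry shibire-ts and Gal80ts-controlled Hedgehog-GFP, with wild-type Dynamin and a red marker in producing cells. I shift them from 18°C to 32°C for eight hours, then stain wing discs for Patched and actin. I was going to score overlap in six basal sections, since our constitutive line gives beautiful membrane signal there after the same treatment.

Change the imaging depth first, because it determines which particles enter your overlap score. Your constitutive line already had a gradient when Dynamin stopped, and its basal signal may represent redistributed protein or greater total dose. Your experimental discs begin expression and the block together. Expect discrete puncta, biased apically, with some basolateral ones and no basal membrane accumulation. Six basal sections could make you wrongly conclude that Hedgehog rarely meets Patched.

1. Prepare uninduced, unblocked and constitutive controls alongside your samples. Fix promptly, since even minutes at room temperature might partly release the block.
2. Acquire the entire epithelium and lumen at roughly 0.5 µm intervals. Pick figure planes from XZ projections, expecting apical and subapical levels. Watch for expression in peripodial cells above them.
3. Inspect the basal side. If induced discs show continuous labelling there, look for expression leaking before the shift.
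4. Adjust intensity and size cutoffs until uninduced discs give few objects. Try 0.03 µm³ as the initial minimum volume.
5. Find each particle's shortest distance to the red source in three dimensions. Normalise binned counts to each disc's total before averaging. Compare per-disc medians, 90th percentiles and fractions inside the high-Patched stripe, about 8 µm wide.
6. Classify particles in orthogonal views as surface-associated or cytoplasmic using cortical phalloidin, then as Patched-positive or negative. A punctum is not necessarily an endosome.
7. Verify the block. Nearly all particles should be surface-associated, and cytoplasmic particles containing both proteins should be absent. Then report the Patched-positive share of surface particles for each disc.

The apical bias is qualitative and surface scoring has thin support, so confirm both against your controls. Your protein is tagged and Gal4-driven, and fixation can destroy fine basal protrusions. Overlap will show where the proteins collect together, but cannot prove binding or reveal the route Hedgehog took.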